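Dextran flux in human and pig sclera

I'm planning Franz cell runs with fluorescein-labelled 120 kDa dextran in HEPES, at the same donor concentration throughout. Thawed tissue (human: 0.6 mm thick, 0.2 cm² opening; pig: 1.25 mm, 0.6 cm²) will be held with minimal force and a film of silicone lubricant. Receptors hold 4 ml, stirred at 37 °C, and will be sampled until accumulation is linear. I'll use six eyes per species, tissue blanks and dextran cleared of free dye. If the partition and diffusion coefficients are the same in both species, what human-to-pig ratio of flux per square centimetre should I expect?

Sclera behaves as a hydrated fibrous slab through which dextran moves by passive diffusion. Once accumulation is linear, and while the receptor remains dilute, flux per unit area is J = KDC/h, where K is the partition coefficient, D the diffusion coefficient, C the donor concentration and h the thickness. With K, D and C equal between species, flux varies inversely with thickness.

The different openings could matter if the rim contributed much more in one setup, since some dextran spreads sideways into the clamped tissue. That contribution depends on thickness relative to the radius of the opening. The radii are about 2.5 mm for human and 4.4 mm for pig, giving similar proportions of 0.24 and 0.29, so the effect nearly cancels in the ratio. Gentle clamping and the silicone seal also limit compression and leakage in both.

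You should therefore expect a human-to-pig ratio of 1.25/0.6, or about 2.1, for flux per square centimetre.

Your raw accumulation slopes will look different because the human opening has one third of the area. The human cells will collect dextran at about 0.69 times the pig rate, and dividing each slope by its area recovers the 2.1. Lag time scales with thickness squared, so pig tissue will take roughly 4.3 times as long to reach the linear portion that you should fit.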